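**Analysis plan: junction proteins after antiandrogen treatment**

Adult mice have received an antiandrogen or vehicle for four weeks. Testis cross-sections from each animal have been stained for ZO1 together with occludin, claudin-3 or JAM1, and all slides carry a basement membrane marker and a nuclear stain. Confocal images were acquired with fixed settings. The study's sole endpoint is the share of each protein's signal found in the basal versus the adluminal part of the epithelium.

**Suitability of the material.** The existing sections will be used. Sections are inadequate when the endpoint is network continuity, because connected and fragmented junctions can look alike edge-on and must be distinguished in confocal surface views of whole-mount tubules. The present endpoint is position along the axis from basement membrane to lumen. That axis lies within the section, so no further preparation is required.

**Measurement.** An analyst blinded to treatment will select nearly circular profiles and match them by stage as closely as the tissue permits. The basal zone will be defined by one anatomical rule, fixed beforehand on vehicle samples. After background subtraction, each protein's basal share will be calculated as basal signal divided by total epithelial signal. Total intensity and germ cell loss will also be recorded, since weak staining or a thinner epithelium can affect this ratio.

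**Comparison and reporting.** Values will be averaged within each mouse, and group differences will be given with confidence intervals. Conclusions will state whether each protein remains basal or shifts toward the lumen.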